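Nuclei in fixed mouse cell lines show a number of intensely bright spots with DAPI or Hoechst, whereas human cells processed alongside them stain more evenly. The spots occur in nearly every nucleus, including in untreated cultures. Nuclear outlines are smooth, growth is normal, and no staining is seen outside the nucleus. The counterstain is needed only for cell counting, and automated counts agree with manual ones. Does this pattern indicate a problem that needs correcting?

No, this is normal for mouse cells. The spots are chromocenters, which are clusters of pericentromeric heterochromatin packed with AT-rich major satellite repeats. DAPI and Hoechst both prefer AT-rich DNA, so these regions stain intensely. Human cells lack such prominent clusters and look more even.

Since your automated and manual counts agree, carry on as you are. If a future analysis ever splits nuclei at the spots, a slight Gaussian blur before segmentation usually fixes it.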